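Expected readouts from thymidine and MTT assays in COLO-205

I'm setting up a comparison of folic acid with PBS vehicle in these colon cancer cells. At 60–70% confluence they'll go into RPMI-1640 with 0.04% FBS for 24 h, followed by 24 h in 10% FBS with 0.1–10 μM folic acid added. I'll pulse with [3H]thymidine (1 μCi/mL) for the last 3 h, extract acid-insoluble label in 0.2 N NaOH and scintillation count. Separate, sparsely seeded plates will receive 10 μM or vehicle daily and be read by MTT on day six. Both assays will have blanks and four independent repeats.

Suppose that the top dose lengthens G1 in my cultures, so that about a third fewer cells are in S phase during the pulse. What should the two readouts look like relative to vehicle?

Let's follow the tritium first. It enters the cell, is phosphorylated by thymidine kinase, joins the dTTP pool and ends up in DNA. Acid removes the unincorporated label, and NaOH recovers the rest. Our counts therefore reflect the number of S-phase cells, their synthesis rate and the specific activity of that pool.

Could folic acid dilute the label by boosting de novo thymidylate synthesis? That would matter in folate-starved cells, but standard RPMI already supplies about 2 μM, and our starvation removes only serum. We are raising an adequate supply roughly fivefold, with dTTP production under feedback control, so a shift rivalling the one-third effect is unlikely. The same background means our lowest doses barely change folate exposure.

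Could we instead be losing dead cells? We would need substantial killing to mimic this effect, and 10 μM folic acid is a modest concentration, close to that in DMEM. Toxicity is therefore an unlikely explanation. COLO-205 cells do attach loosely, so we should retain floating cells in both assays, but we have no particular reason to expect unequal losses.

Now we follow MTT, which living cells reduce to formazan. Folic acid is the oxidised vitamin and should not appreciably reduce the dye itself, so absorbance should broadly track accumulated cell number. If S-phase duration is unchanged, a sustained one-third fall in its share implies a cycle roughly one and a half times as long. Four to six control doublings would then become roughly three to four.

We should therefore see both readouts fall. Thymidine counts at 10 μM should be about two thirds of vehicle. Day-six MTT should be roughly 25–40% of vehicle if that slowing persists and controls keep growing exponentially. The MTT gap will be smaller if controls become crowded or if part of the pulse effect is just delayed re-entry after starvation.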